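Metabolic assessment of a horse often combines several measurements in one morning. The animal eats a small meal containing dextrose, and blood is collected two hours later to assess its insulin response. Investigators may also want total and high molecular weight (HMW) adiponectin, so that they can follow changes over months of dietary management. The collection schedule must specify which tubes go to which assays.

HMW adiponectin needs a tube filled before the dextrose is eaten. Total adiponectin barely moves during the test, which makes a single late sample look adequate, but the HMW form typically climbs by about 20–50% within two hours. That is enough to conceal a low resting concentration or make an ineffective diet look successful.

Withhold hay and concentrates for at least three hours. Immediately before offering the meal, collect blood for HMW adiponectin, baseline insulin and glucose. Any HMW-to-total ratio should also come from this blood. Collect again at two hours for insulin and glucose, using a second needle stick or a catheter, and repeat these conditions at every visit.

A missed early sample cannot be reconstructed with a correction factor, because some horses show a large increase and others show none. Use stored pre-meal plasma or sample at rest on another day, since the duration of the rise is unknown. If resting values can only be set against post-test values, state that the effects of diet and sampling cannot be separated.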